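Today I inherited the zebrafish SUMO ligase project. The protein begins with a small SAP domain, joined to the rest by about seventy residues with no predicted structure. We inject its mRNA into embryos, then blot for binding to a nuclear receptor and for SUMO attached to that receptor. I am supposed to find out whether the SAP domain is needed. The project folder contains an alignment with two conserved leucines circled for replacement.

Suppose I replace those leucines and the signal vanishes. They are probably buried, so I might merely have attached a misfolded lump to an otherwise competent enzyme. Chopping off the whole front end would also discard seventy potentially useful residues. So my first construct will lack only the SAP fold, with the connector intact. I'll measure binding and SUMOylation alongside wild-type, inactive-ligase and no-ligase controls. Full function at equal protein levels would mean SAP is unnecessary here. Failure would send me to different cut sites and folding checks before I claimed anything.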